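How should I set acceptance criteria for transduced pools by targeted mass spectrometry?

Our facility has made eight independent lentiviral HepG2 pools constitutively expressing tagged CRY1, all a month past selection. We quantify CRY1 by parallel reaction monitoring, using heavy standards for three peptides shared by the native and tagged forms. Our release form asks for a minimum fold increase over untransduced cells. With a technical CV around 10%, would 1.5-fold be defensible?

No fold increase is a defensible requirement here, however precise the instrument. Shared peptides report the sum of two forms, and one suppresses the other. Tagged CRY1 blocks CLOCK-BMAL1, lowering native CRY1 synthesis along with the PER proteins that slow its breakdown. A pool could read below 1.0 while carrying over ten times the message and repressing its targets well.

Rewrite the form around two requirements. First, a tag blot must show full-length protein at any intensity. Second, DBP mRNA must be reproducibly reduced against identically cultured controls, ideally including an empty-vector pool. Calculate it as 2^(−ΔΔCt) using a reference outside glycolysis, and derive the cutoff from biological control replicates.

Use the spectrometer for supporting evidence by adding PER1 and PER2 peptides, which should decline, and BMAL1 peptides, which should increase. Record total CRY1 for information only, and follow up low values with CRY1 qPCR to check for silencing.

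Support for such decreases is slim, and no typical size is known, so compare your independent pools. Release those that pass as having increased CRY1 activity.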